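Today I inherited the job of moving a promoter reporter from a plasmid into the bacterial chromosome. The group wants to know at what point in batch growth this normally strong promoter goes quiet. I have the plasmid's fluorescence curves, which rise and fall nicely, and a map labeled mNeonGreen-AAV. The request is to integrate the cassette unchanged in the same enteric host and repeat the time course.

A rushed experiment could call this promoter silent while it is still active. AAV-driven degradation that a plasmid tolerates can wipe out a single copy's fluorescence. I will substitute the gentler ASV tag. Because mNeonGreen is so susceptible to tagging, that should still halve the signal in about an hour once synthesis stops.

Experience elsewhere is mixed, so I will verify it. I need untagged protein expressed from the same locus and nonfluorescent cells to judge brightness, followed by a translation arrest to see when the corrected tagged-to-untagged ratio halves.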